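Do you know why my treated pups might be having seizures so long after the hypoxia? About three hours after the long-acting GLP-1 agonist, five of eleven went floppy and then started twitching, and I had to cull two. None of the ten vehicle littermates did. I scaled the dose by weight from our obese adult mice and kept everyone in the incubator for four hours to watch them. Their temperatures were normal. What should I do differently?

These were most likely hypoglycaemic seizures. Hypoxia drains a pup's small glycogen reserves, four hours in the incubator prevents feeding, and a dose from obese adults may be far too high for a neonate. GLP-1 agonists rarely cause hypoglycaemia in adults, but in injured pups semaglutide can lower glucose within 30 minutes and keep it low for a day, and other long-acting agonists might too. Floppiness followed by twitching in only the treated pups fits well. It needs a glucose reading to confirm it.

If the survivors were dosed in the last day or two, check their glucose, weight and feeding now, because the drug may still be acting. Hold further doses and agree a rescue plan with your vet. A reasonable one is 10 µl/g of warmed 5% glucose subcutaneously for symptoms or a reading below about 2.6 mmol/L. Recheck after 15 to 20 minutes and watch for relapse, and humanely kill any pup that keeps seizing or stays unresponsive.

Next time, return all pups to the dam within about 15 to 30 minutes of hypoxia and watch them in the home cage, ideally dosing once they've suckled. Recheck your dilution, since tiny volumes of adult stock are easy to overdose. Then run a small pilot with vehicle and a thirtieth, a tenth and a third of the dose, starting low and including hypoxia, as healthy pups may tolerate what injured ones can't. Measure tail-prick glucose before dosing and at 30 minutes, 2 hours and 24 hours, using a meter that needs under 1 µl. Nursing alone may not maintain it, so if it falls, give pups that can still swallow 2 mg/g oral glucose and recheck. Weigh daily too, because slowed gastric emptying makes milk spots misleading.

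If another pup goes floppy, measure glucose before treating it, and take a reading from any you cull. A low value with quick recovery after glucose largely settles it. If glucose is normal, the next candidate is post-hypoxic seizures worsened by the drug or dehydration, so try fluids and a lower or later dose, or switch to short-acting exendin-4.

Keep separation time and any routine glucose support the same across groups, and analyse this cohort separately, since hypoglycaemia can itself injure the brain and may hide protection that a lower dose with glucose would reveal.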